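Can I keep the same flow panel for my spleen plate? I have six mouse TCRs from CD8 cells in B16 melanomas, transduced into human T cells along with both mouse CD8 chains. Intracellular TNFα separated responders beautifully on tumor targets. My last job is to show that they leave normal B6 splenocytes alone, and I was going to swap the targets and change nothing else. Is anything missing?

Add CD107a and treat it as your deciding marker, keeping TNFα as a second. Receptors that give bright TNFα on tumor can look blank on spleen while still degranulating, probably because degranulation needs less antigen.

Put the anti-human CD107a antibody in at time zero, add monensin and brefeldin A after an hour, and stain your usual panel at five hours. Dye-label fresh and cultured splenocytes, then gate on live, unlabeled human cells with mouse TCR and CD8. Run medium, tumor and several irrelevant TCRs too.

Each marker's background is the higher of medium or irrelevant TCRs on those targets. A spleen response reproducibly three negative-control standard deviations above that counts as self-reactive, even with flat TNFα. Block MHC class I to confirm borderline calls.

The evidence here is thin, so compare the markers yourself by titrating a known peptide on splenocytes with its TCR. If the controls work and both markers are negative, say "provisionally tumor-specific," since you have only examined spleen.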